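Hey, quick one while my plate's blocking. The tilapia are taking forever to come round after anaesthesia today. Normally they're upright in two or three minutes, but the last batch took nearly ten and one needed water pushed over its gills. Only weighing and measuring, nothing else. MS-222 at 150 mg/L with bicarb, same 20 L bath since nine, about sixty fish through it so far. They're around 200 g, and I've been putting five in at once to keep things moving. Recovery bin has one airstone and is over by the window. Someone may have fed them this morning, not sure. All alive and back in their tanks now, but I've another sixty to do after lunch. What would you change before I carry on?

Go down to one or two fish at a time, and make a fresh bath. With five in together, the last ones are probably going too deep while they wait. After sixty fish the bath may also be low on oxygen, and the recovery bin may have warmed in the sun.

Before dumping anything, check temperature, oxygen and pH in both containers against the home tank. If those are fine, exposure time is your likely culprit.

- Make the bath with tank water, aerate it, and buffer to tank pH, usually with about twice as much bicarb as MS-222. Replace it every 20 to 30 fish.
- Take each fish out as soon as it loses balance and tolerates handling, usually within two or three minutes, with its gills still moving steadily.
- Move recovery away from the window, add a second airstone and change the water regularly. Aim for oxygen above 5 mg/L and within a degree or two of tank temperature.
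- Ask about feeding, since digestion raises oxygen demand and fouls the bath. If they had a full meal, finish tomorrow after a 12 to 24 hour fast.

Time the first five individually. If recovery still exceeds five minutes, try 100 mg/L, and if that fails or another needs help ventilating, stop and call your facility vet. Check this morning's fish again before you leave.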